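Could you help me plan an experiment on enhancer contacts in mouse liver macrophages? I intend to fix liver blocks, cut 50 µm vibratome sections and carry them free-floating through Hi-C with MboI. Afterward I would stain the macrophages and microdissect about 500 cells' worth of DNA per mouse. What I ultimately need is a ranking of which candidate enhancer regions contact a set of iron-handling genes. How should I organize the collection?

Change the sectioning first, because your ranking depends on ligation between ends that MboI has cut. In floating sections of fixed mouse liver, it cuts poorly once thickness exceeds about 10 µm. The reason is unresolved. Micrococcal nuclease digests 50 µm sections well and would falsely reassure you, so assess digestion with MboI itself.

Fix small blocks in 1% paraformaldehyde for 4 h at 17°C, quench with glycine, and section at 8–10 µm in ice-cold PBS. Lyse for 20 min on ice with 0.2% Tween-20. Give 1.2% SDS a full hour at 65°C, then 1% Triton X-100 15 min at 37°C. Digest overnight at 37°C, fill in with biotin for 2 h at 37°C, and ligate for 8 h at 25°C, looking for a sharp high-molecular-weight band on a gel. Then stain and microdissect.

Thin sections slice through nuclei, so each cell's worth of DNA, about 6 pg, takes slightly more than two nuclear profiles. For your 3 ng target, collect somewhat over 1,000 profiles per mouse from 8–10 µm sections.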